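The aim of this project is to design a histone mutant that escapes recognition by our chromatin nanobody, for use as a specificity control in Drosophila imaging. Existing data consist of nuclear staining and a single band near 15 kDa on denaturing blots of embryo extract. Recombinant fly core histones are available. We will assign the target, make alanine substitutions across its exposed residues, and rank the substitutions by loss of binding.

The band lies where partner histones overlap and may reassociate after transfer, so it could represent a heterodimer epitope. Scanning an isolated chain would then yield only blanks. We will first blot individual histones beside H2A plus H2B, H3 plus H4, and all four, matching per-histone amounts and retaining the original conditions. Any pair-only signal will be verified by overlaying each blotted subunit with its partner or buffer before probing, and by ELISA of subunits versus complexes. If dependence holds, we will mutate both chains and assay each mutant with its normal partner, checking that they still assemble.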